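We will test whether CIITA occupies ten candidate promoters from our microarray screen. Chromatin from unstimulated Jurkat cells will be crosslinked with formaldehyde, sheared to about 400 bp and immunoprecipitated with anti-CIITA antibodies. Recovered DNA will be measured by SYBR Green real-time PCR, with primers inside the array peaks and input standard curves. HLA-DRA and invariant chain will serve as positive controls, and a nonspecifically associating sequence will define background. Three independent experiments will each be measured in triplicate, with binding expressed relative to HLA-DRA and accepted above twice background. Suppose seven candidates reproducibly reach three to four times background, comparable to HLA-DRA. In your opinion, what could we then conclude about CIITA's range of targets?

Unstimulated Jurkat cells express essentially no CIITA, which is why they are MHC class II negative. HLA-DRA and invariant chain therefore cannot serve as positive controls here, and matching HLA-DRA means matching a promoter that should be unoccupied.

Could three- to fourfold enrichment instead come from antibody cross-reaction or sticky chromatin? With the intended antigen absent, these are the leading explanations. Open promoters often precipitate more readily than a single background sequence, and that bias would reproduce across all three experiments. The weak HLA-DRA signal fits this reading, since real CIITA occupancy should put it far above background. Input curves correct for amplification and starting abundance, but do not establish specificity.

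The result would therefore say nothing about CIITA's target range, and would neither confirm nor exclude the seven candidates. Repeat the ChIP in CIITA-expressing cells, such as Raji, alongside the CIITA-deficient derivative RJ2.2.5, with an IgG control. Accept candidates whose enrichment disappears without CIITA, provided HLA-DRA shows strong, CIITA-dependent recovery.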